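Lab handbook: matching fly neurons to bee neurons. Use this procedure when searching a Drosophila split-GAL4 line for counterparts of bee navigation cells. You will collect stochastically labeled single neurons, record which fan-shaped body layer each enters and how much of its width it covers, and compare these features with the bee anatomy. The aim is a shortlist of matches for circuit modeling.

1. Mark partial arbors as provisional, because repeats share their line's distortions. One line with partial fan-shaped body arbors reportedly shortens normally complete types.
2. Compare arbor-to-layer width for any known layer-spanning types against an unrelated line, using one reporter and several brains each. Shortfalls warn that your candidate may be underestimated.
3. Seek the candidate in another driver, preferably sharing neither hemidriver, or else in electron microscopy, since normal controls cannot establish its shape.
4. Until it is confirmed, model partial and full coverage, since either could be real. Shortlist the matches that hold both ways.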